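Recognition depends on particular features, and a target without them can pass for absent. An antiserum against a protein's tail can lose all signal once a tag is fused there, possibly because it needs the free end. The protein seems depleted although it remains. As with any detector, a negative means little until the altered form is shown to be detectable.

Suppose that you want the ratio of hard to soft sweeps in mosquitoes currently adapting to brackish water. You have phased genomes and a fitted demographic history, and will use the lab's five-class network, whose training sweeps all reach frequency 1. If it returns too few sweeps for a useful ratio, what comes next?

Ask whether the tool has ever been shown the form you expect. Here the network is the antiserum, and an ongoing sweep is the tagged protein. One might expect partial hard sweeps to swell the soft count. Instead they can land mainly among linked calls, even when centered, probably because they imitate a finished sweep's surroundings. They then drop out of your ratio, and adaptation looks scarce. Reports conflict, so establish what happens in your population.

1. Give the existing network simulated, centered partial sweeps, and tabulate its calls.
2. If it misses them, add partial hard, partial soft and two corresponding linked classes, with final frequencies spanning 0.20–0.99.
3. Before calculating any ratio, check each class on held-out simulations. Most partial hard sweeps should return with the original classes little affected, but about half of partial soft sweeps may still be misclassified.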